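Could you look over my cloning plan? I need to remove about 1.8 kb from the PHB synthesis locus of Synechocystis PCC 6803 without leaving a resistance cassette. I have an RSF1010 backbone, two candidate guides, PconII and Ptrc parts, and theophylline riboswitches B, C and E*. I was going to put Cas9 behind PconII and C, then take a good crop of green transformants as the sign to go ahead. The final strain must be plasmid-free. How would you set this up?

Counting green transformants as success could leave you with a healthy strain that still carries the locus. That count tells you whether uninduced Cas9 is tolerated, but not whether induced Cas9 can clear about twenty chromosome copies. PconII tends to supply too little, and C leaks despite its low output. The change that matters most is to combine a strong promoter with a tight switch.

First, join Ptrc, its 5′ UTR, the constant region preceding the switch, riboswitch B and untagged Cas9, in that order. Copy the whole leader, because its effect has not been separated from the promoter's. You need neither LacI nor IPTG.

Second, make one plasmid per guide, each with a deletion donor whose arms are about 350 bp. Include PnrsB driving LVA-tagged MazF, since dropping the antibiotic will not reliably remove RSF1010. The tag restrains early toxicity, and your strain already has the nickel regulators.

Third, transform these and a control lacking Cas9 expression, selecting without theophylline. For each, bring three fresh colonies separately to an OD730 of 0.2 and plate fivefold dilutions on 0 and 0.25 mM theophylline. Doubling the dose is likely only to lose more cells.

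Fourth, wait 10–14 days and test green, unbleached survivors for absence of the wild-type allele. For a deletion this large, budget for only about half being edited. Restreak mixed clones on inducer.

Fifth, keep the guide with the better yield, calculated as surviving fraction times edited fraction. The evidence spans few loci, so check for plentiful transformants and heavy induced killing relative to your control. Scarce transformants point to leak, and slight killing points to weak cutting or escape mutations. Your deletion leaves room to redesign the guide in either case.

Finally, plate a fully edited clone on nickel without antibiotic. Screen several colonies for plasmid loss, expecting roughly half to be cured.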